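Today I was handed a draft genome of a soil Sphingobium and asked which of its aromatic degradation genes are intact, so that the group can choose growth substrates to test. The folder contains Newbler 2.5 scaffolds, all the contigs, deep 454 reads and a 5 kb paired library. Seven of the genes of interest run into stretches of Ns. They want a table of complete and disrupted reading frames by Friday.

I cannot judge those reading frames until the gaps are filled correctly. Newbler contigs can overlap by hundreds of bases, so simply concatenating them could invent a frameshift. If a gap holds a collapsed transposase, there is a subtler danger: that contig's tip may come from the neighbourhood of only one copy. Insisting on a complete end overlap would hide a real insertion, while keeping the tip would put unrelated sequence in my gene.

I will therefore run BLASTN with the 1,000 gap-facing bases of each flank against every contig, in both orientations. My starting filters, which are only rules of thumb, are identity above 95% and an E-value below 1e-10 over the aligned part. I will accept hits heading correctly into the gap even if a repeat tip hangs loose. Depth divided by single-copy depth will tell me roughly how many copies a contig represents. With no established limit on tip length, I must read the alignments and check whether each tip matches a different gap's flank.

I will extend from each accepted contig until the sides meet, allowing repeats to recur. Then comes the edit that matters most. I will align the path, trim the disagreeing repeat tips, keep the unique flanks, and only afterwards make a consensus with each overlap counted once.

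If a gene also closes without the element, I will test the insertion first. A target-site duplication could make a broken gene look whole, even after mapping.

Each added length should agree with the paired-library estimate. If I am one repeat short, I will map to two copies joined by 50 Ns, remembering that correctly spaced spanning pairs only prove a tandem somewhere. If I am over, clipped reads may reveal a second strain with an empty site. Similar partial-depth contigs will stay separate variants, since assigning strains needs more data.

Before annotating, I will remap pairs, revisit joins below about five reads, and polish repeats using long pairs anchored in unique DNA. Genes ending in unsequenced regions or long short-repeat arrays will be marked unresolved, pending PCR.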